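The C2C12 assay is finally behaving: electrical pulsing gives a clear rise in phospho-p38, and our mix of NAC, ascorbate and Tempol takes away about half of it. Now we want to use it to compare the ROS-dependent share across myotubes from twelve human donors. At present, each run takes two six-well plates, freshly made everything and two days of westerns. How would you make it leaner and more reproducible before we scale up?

I'd replace the westerns with a plate immunoassay and batch frozen lysates.

1. Validate phospho-p38 and total p38 HTRF or AlphaLISA against your westerns once, including a lysate dilution series. Readout then takes about half a day. If kits cost too much, use two-colour fluorescent westerns.

2. Try simplifying the cocktail. Tempol converts superoxide to peroxide, which can activate p38, while ascorbate reduces Tempol and can generate peroxide in medium, so your half may be an underestimate. Test each component and the mix with and without catalase (60 µg/mL), plus catalase alone. Drop anything causing a rise that catalase cancels. Catalase stays outside cells, so if it does nothing, try PEG-catalase. Keep the simplest treatment that also blocks the response to a nontoxic peroxide dose.

3. Freeze single-use aliquots of neutralised NAC, Tempol (if kept) and lysis buffer. Make any ascorbate or catalase fresh, and reserve one serum lot.

4. Pilot two donors first, because human myotubes often need different pulse settings and timing.

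5. Run rest and pulsing, each with and without antioxidant, in triplicate on one twelve-well plate if your electrodes allow. Rotate positions and clean the electrodes consistently.

6. Aim for three independent differentiations per donor at matched passage, recording fusion index. Mix donors across days and put a pooled reference lysate on every assay plate.

Calculate the antioxidant-sensitive share as one minus the ratio of the pulsing-induced rise with antioxidant to the rise without it. Set a minimum response beforehand, because weak responders give wildly unstable percentages that can masquerade as donor differences.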